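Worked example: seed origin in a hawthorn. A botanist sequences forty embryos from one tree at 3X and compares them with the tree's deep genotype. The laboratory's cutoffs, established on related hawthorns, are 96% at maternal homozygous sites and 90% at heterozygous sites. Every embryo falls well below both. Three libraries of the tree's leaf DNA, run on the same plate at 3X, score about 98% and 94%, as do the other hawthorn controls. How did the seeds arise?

Failure of an entire family can mislead when the mother's genotype matches itself poorly at low coverage, because a cutoff taken from relatives then rejects even her clones. Here, her own leaf libraries were processed like the embryos and agree with the other controls. The shared cutoffs therefore apply, and the scores can be read in the ordinary way. Excess mismatches at homozygous sites indicate foreign alleles, while the low heterozygous match is consistent with segregation. The botanist should classify the forty embryos as outcrossed, with no separate calibration.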